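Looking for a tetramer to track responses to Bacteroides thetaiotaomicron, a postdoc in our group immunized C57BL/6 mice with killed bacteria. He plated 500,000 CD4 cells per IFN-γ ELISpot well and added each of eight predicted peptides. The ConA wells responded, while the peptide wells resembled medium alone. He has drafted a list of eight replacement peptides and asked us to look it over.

Calling these eight peptides negative could discard an epitope that would make a working tetramer. The response to an entire bacterium is probably divided among many specificities. If one cell in 100,000 responds to a candidate, his well contains just five responders, which are easily lost in background. ConA shows only that the cells can respond.

He should keep the peptides and swap the roles of the antigens. Each group receives 100 µg of one peptide subcutaneously with 25 µg LPS in incomplete Freund's adjuvant, and controls receive adjuvant alone. On day 12, he repeats the ELISpot with irradiated naive splenocytes, using separate wells for peptide at 25 µg/mL, titrated killed bacteria and his assay controls. The expanded cells can now reveal whether the epitope is processed from bacteria.

A candidate passes only if both recalls, minus medium counts, exceed those in control mice. Even a huge peptide response is insufficient alone. The gain in sensitivity has not been quantified, and he must still check each tetramer in colonized and sham-treated animals.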